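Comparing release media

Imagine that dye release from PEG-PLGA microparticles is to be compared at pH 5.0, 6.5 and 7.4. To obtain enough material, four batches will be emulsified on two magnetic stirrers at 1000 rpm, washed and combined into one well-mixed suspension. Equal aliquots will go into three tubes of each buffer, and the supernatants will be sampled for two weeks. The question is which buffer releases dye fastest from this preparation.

The origin of the particles matters when different groups receive material from different stirrers. Equal rpm settings can yield mean diameters roughly a third apart, and the difference may then be credited to the variable under test. Although its generality beyond one pair of stirrer models remains untested, this is good reason to keep formulation comparisons on a single unit.

In this design, however, the batches are combined before the groups are formed. Every tube draws from the same suspension and starts with the same size distribution. Any difference between the stirrers may broaden that distribution, but it does so equally for all three buffers.

The ordinary procedure is therefore sound. Keep the stock suspended while dispensing, incubate all tubes at the same temperature and agitation, and sample them on the same schedule. Read the dye against standards made in the matching buffer, since fluorescence can depend on pH. Plot cumulative percentage released against time, correcting for the volume withdrawn. No comparison of stirrers is needed, and differences clearly exceeding the tube-to-tube scatter should be attributed to the buffers.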